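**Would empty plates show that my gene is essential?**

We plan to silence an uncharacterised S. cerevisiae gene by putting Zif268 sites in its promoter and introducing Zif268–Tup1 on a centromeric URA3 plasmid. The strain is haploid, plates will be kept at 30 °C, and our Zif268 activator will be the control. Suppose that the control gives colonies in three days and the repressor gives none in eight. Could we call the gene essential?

**Best answer**

Your inference assumes that the tool acts only where you aim it, and your control tests a tool with the opposite action. Anything that recognises a short sequence has accidental destinations across a genome, and cells that put up with activation there may not survive repression.

Zif268 recognises just nine bases, so it probably carries Tup1 to genes that you never chose. You could get those empty plates with a completely dispensable target, and wrongly label it essential.

So no, you couldn't. Yeast that tolerates Zif268 in an activator can fail to give pickable colonies when it is fused to Tup1 or the Sin3 C-terminus, even at moderate expression from a centromeric plasmid. Use TetR–Tup1, which permits normal growth, with an SV40 nuclear localisation signal in the linker and the HAC1 promoter driving it. Give your gene four tet operators, and transform the unmodified parent alongside. Growth failure confined to the operator strain, and relieved by 50 µM tetracycline, would support essentiality.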